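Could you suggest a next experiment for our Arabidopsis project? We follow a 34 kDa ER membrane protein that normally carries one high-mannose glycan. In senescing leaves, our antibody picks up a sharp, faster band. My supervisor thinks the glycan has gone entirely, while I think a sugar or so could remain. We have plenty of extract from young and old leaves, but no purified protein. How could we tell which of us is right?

First find out whether your blot can see a single sugar. Digest young-leaf extract to completion with Endo H in one tube and PNGase F in another. Endo H leaves one GlcNAc, and that mere 0.2 kDa can hold a protein like yours visibly above the fully stripped PNGase F product. Run the digests side by side, followed by old-leaf extract, keeping the bands thin. Evidence for this separation is limited, so confirm that it repeats. If it does, matching the lower reference favors your supervisor, and running slightly higher favors you. Otherwise, the gel cannot decide.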